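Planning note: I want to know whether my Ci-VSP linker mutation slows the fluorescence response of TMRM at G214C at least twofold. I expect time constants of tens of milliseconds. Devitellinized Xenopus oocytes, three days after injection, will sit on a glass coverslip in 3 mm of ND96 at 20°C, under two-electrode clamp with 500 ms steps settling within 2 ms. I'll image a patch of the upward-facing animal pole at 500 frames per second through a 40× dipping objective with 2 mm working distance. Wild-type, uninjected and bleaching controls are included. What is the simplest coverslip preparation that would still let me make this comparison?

The coverslip has to hold the oocyte still without damaging it, so movement is my first question. With the vitelline envelope gone, the bare membrane sticks readily to clean glass, and the two electrodes will steady the cell further. It may slowly flatten, but drift over minutes will hardly distort a relaxation lasting tens of milliseconds. Any movement caused simply by stepping the voltage should also appear in my uninjected cells. Polylysine would add grip that I have no evident use for.

Some TMRM will come across from the labelling dish despite washing, and it could adsorb to untreated glass. That dye would lie more than a millimetre below my focal plane, behind yolk and pigment. Whatever light reached the camera from it would be independent of voltage, reducing the fractional signal without changing its time constant. Blocking with BSA would therefore gain me little and weaken adhesion.

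The membrane pressed against the glass deserves more thought, because current reaches it through a thin, resistive cleft and it may charge late. That could matter for whole-cell sensing currents. My photons, however, come from the freely bathed upper surface, where settling within 2 ms and a frame every 2 ms should comfortably separate, say, 30 ms from 60 ms. I have no reason to raise the cell on a mesh or an agarose bed.

Finally, a stripped oocyte will burst if it meets the air. Mine will stand about 1.2 mm tall in 3 mm of ND96, so it stays well covered. The objective will focus with its front near the bath surface, holding a meniscus and clearing the cell by 2 mm, so I don't need a recessed well either.

I'll use a plain, clean, uncoated coverslip and let each oocyte settle animal pole up where I mean to record, since dragging it after attachment could tear it. I'm confident that this is enough to reveal a twofold slowing.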